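# Load doxorubicin into Span-based niosomes at room temperature

Span/cholesterol niosomes with a co-surfactant and ammonium sulfate cores load doxorubicin poorly under the usual liposome conditions of 60 °C and neutral buffer. Expect about a fifth of the drug entrapped, against over half when you switch to both room temperature and pH 9 Tris outside. Heating roughly halves entrapment in Tris and lowers it slightly in PBS, likely because the membrane leaks and loses its gradient. Load at room temperature in Tris.

At room temperature, Tris gives about twice the measured entrapment of pH 7.4 PBS. This is not a like-for-like test of pH, since buffer species, strength and salt also differ. Tris may maintain the gradient better, but even without a gradient, about a third of the drug appears entrapped in Tris. Pelleting counts membrane-bound and precipitated drug too, so either could instead explain much of the Tris advantage.

The following recipe is workable, though not necessarily optimal.

1. Dissolve Span 60, cholesterol and Solutol HS-15 at 55:35:10 by moles (120 µmol total) in chloroform, and dry to a film.
2. Hydrate in 5 mL of 120 mM ammonium sulfate, above Span 60's 53 °C transition. Expect no gain from 250 mM.
3. Sonicate, then extrude through a 100 nm filter before adding drug.
4. Exchange 1 mL into 0.1 M Tris, pH 9.0, by gel filtration, collecting 5 mL.
5. Mix nine volumes of vesicles with one volume of 1 mg/mL doxorubicin in saline, giving about 1:20 drug to membrane by mass.
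6. Leave for 60 minutes at room temperature.
7. Reserve some suspension and pellet the rest at 4 °C. Dilute suspension and supernatant equally into 1:1 isopropanol and Tris, and read at 482 nm against matched standards. Entrapment (%) equals 100 × (1 − supernatant concentration/total concentration).

Anyone claiming gradient-driven loading should run no-gradient vesicles and a vesicle-free drug control alongside, measuring supernatant drug and total drug before and after loading. If either control matches the gradient vesicles, or total drug falls, suspect binding, precipitation or degradation.

The temperature and buffer effects hold for unextruded 45:45:10 vesicles of these ingredients at 0.1 mg/mL drug, and probably carry over to the recipe above. Check before relying on them with other surfactants, drugs or gradients, since mild warming can briefly improve dye loading driven by citric acid. Rigid phospholipid liposomes generally still need heat.

By default, load these niosomes for an hour at room temperature in pH 9 Tris, and expect roughly 55–70% measured entrapment.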